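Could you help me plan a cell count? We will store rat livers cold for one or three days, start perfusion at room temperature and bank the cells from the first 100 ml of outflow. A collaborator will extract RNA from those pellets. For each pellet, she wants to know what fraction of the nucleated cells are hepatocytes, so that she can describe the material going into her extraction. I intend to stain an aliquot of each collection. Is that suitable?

The mixture of cells leaving a stored liver depends on which portion of perfusate you collect. This causes trouble when the mixture is used to grade injury. In rat livers perfused at 21 °C, the early hepatocyte fraction is about eightfold smaller after three days of storage than after one, and correct ranking by that fraction calls for recirculated perfusate.

Your collaborator, though, is asking what is in the early collection itself. An aliquot of that collection answers her directly, whatever makes its composition differ between storage times. Recirculated medium would describe cells that never went into her pellet.

1. Collect the entire 100 ml in one chilled vessel. Start at the same point in every perfusion so that the banked samples have a consistent definition.

2. Mix gently just before withdrawing the aliquot. Hepatocytes settle quickly, and a sample from the top of a standing vessel would underrepresent them.

3. Give the aliquot the same spins and washes as the material being banked. Centrifugation can change the balance of large and small cells, and your count should reflect what she receives.

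4. Stain promptly for nuclei, ASGR1, and leukocyte and endothelial markers, with your normal gating controls. Score whole, nucleated cells carrying ASGR1 and neither of the other marker types as presumed hepatocytes.

5. Divide that number by the total number of whole nucleated cells. Use counting beads or a measured acquisition volume to estimate absolute numbers too, which will help her choose the scale of extraction.

6. Label each pellet with its storage time, collection volume, total cell number and hepatocyte fraction, describing the last as the composition of the first outflow.

Keep your sampling as planned, and send her those figures with the pellets.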